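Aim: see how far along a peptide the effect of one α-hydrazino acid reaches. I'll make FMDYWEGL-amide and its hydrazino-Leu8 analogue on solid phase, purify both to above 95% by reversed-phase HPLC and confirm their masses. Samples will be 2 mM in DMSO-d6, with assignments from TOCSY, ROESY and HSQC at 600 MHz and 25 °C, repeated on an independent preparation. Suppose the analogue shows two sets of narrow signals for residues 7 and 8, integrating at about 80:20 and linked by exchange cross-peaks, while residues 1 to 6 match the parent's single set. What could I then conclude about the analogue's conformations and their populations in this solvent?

The first thing to check is whether the second set could be a different molecule. During synthesis, Gly7 could acylate either nitrogen of an unprotected hydrazino acid, and that regioisomer, or an epimer, would have the right mass and might survive HPLC. Methionine could also oxidise in the tube. However, none of these would interconvert with your peptide during a mixing time. Provided your cross-peaks have the same sign as the ROESY diagonal and connect corresponding carbon-bound protons, they exclude such impurities as the source of the doubling. Your NH assignments should also establish which nitrogen is acylated.

Next, could part of the population be left behind? Purification cannot permanently select a conformer that exchanges within seconds, because the sample re-equilibrates in DMSO. Aggregation could hide material, but narrow lines at 2 mM in this solvent make a substantial hidden pool unlikely. At integration, NH signals can lose intensity through exchange with water, so use resolved, fully relaxed CH signals. Remaining errors should be roughly a few percentage points.

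Finally, the spectrum averages everything that moves quickly. Each set can therefore represent many backbone shapes, and unchanged shifts could conceal subtle differences at residues 1 to 6. A substantial new fold involving them would probably move some amide or alpha signals, especially with three aromatic residues present.

You could conclude that the analogue occupies two slowly interconverting conformational states at about 80:20 in DMSO at 25 °C, a free energy difference of about 3.4 kJ/mol. The likeliest origin is trans/cis isomerism of the Gly7 to hydrazino-Leu8 hydrazide bond, probably with trans predominating, which you can check from the ROEs across that linkage. The detectable effect is local, reaching only the preceding residue, and neither state need be a single rigid structure.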